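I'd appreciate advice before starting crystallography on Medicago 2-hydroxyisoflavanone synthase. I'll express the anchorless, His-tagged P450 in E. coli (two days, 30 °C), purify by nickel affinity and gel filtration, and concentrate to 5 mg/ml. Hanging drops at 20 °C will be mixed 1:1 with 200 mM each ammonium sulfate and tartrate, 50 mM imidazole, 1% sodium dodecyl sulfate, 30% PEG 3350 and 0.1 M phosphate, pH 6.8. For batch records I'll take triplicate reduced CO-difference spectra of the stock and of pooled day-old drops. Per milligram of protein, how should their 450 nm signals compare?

In the stock, the enzyme should remain folded, with its heme held by the cysteine thiolate that gives the reduced CO complex its 450 nm band. Removing the membrane anchor and purifying gently normally leave that site intact.

On mixing, it meets 25 mM imidazole, which can coordinate the iron, although CO should largely displace this after reduction. It also meets 0.5% SDS, about 17 mM. That is 2 g per gram of protein, above the roughly 1.4 g that saturates an unfolded chain. Within minutes, detergent should begin opening the heme pocket and disrupting thiolate ligation. The enzyme then waits a day while vapour diffusion concentrates the drop. PEG may bind some SDS, and any potassium salts may precipitate some, but protection would require removing most of it. Dilution into the cuvette is unlikely to restore the site.

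Per milligram, the drops should therefore give little or no 450 nm signal, while the stock gives a normal peak. A band near 420 nm may appear instead, weakening as heme is lost. The SDS should be omitted or replaced with a mild nonionic detergent, and retention of the 450 nm peak checked after a day in the revised mixture before trays are set.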